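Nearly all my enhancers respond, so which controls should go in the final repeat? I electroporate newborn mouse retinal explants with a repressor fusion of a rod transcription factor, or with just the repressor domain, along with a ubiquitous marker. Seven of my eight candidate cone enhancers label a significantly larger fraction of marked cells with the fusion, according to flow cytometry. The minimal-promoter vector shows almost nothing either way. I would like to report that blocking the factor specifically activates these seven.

**Accepted answer:** Put an enhancer from an unrelated retinal cell type through both treatments, and make your candidates beat its fold change. A Müller glial enhancer might serve, provided your factor controls neither it nor glial fate. Keep the backbone identical and verify that you can count positive cells at harvest.

You need this because a dominant-negative fusion may push up reporters broadly, by something like two to four times the repressor-only level, perhaps through nonspecific activation or increased differentiation. Your minimal-promoter vector can remain near zero while that happens. Seven significant results could therefore reflect one general effect.

For each construct, divide the average positive fraction under the fusion by the average under the repressor. Next, divide each cone enhancer's ratio by the glial ratio. Claim specificity only where the increase is significant and this quotient is convincingly above 1 in two independent runs of about four explants per group. Describe the remaining increases as unresolved from background.

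Don't borrow fourfold as a cutoff. Little evidence supports it across systems, and several references will show your own background better.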